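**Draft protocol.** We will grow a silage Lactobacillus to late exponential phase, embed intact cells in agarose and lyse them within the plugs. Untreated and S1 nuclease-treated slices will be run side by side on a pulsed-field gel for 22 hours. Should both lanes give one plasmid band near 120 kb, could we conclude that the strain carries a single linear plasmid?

**Comments.** Shearing is the usual concern with DNA this large, but lysis inside the plugs protects against it.

The weaker point is inferring number and structure from distance travelled. Unlike molecules can cover the same distance and receive one label. Among folded guanine-rich DNAs, for instance, a one-stranded form can run alongside multistranded forms and be mistaken for them.

Here the possible companions are a linear plasmid and a circle of similar length. The circle can remain in the well untreated, then overlap the other after S1, leaving you a plasmid short. Some circles also enter the gel unopened, so matching lanes establish neither an exact count nor linearity. Please amend as follows.

1. From the gel alone, report at least one plasmid near 120 kb, possibly linear.
2. Sequence the genome and design probes that each recognize only one replicon.
3. Transfer both lanes, wells included. Look for a probe that marks the untreated well but the S1 band.
4. Digest with a single cutter whose site is far from any putative ends. Expect one full-length fragment from a circle and two shorter ones from a linear plasmid.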